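Can an infected cell look uninfected? With a fluorescent reporter virus that fuses and kills cultured cells, it can. Dying cells go dark, sometimes while still attached, so the most advanced infections are missed unless their clustered nuclei are counted. Any label that damage can extinguish misreports the damaged samples.

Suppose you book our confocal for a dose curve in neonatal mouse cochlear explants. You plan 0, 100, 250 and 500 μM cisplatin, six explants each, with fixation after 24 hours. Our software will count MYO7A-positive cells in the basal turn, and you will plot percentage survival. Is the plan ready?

MYO7A is your reporter, and cisplatin dims it. Because your software treats each unlit cell as lost, it will exaggerate killing, especially at the top dose.

We would ask you to revise it. At 500 μM, nearly all hair cells persist with barely detectable MYO7A, probably through inhibited protein synthesis. Unlike the virus-killed cells, they regain almost full staining after 24 drug-free hours. At moderate doses, however, fading precedes real death, so brightness cannot tell you their fate.

Add phalloidin, a nuclear dye and cleaved caspase-3 staining. Score a bundle or cuticular plate above an intact nucleus as present, an empty position as missing, and a fragmented nucleus or caspase-positive hair cell as dying. Plot these counts per 100 μm, with MYO7A intensity shown separately.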